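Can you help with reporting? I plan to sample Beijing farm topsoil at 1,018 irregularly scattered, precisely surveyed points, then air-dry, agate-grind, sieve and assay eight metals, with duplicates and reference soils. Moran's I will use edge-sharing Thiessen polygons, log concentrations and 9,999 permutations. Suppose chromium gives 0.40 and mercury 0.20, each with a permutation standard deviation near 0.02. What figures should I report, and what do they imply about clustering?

Your permutation spread fits the design. Thiessen polygons average about six neighbours, so the null standard deviation should be roughly the square root of 2/(6 × 1,018), or 0.018. The expected I is −1/1,017, about −0.001.

The one thing that runs out is permutation resolution. Your values lie about 20 and 10 standard deviations above expectation, while the largest of 9,999 shuffles should reach only about four. Both will hit the same p-value floor, which leaves significance secure but means p cannot rank them.

Could measurement noise explain mercury's lower value? It would have to contribute about half the total log variance to turn 0.40 into 0.20. That is unlikely with acceptable duplicates and reference recoveries.

Report chromium as I = 0.40, z ≈ 20, and mercury as I = 0.20, z ≈ 10, calculating z from the unrounded standard deviations. Give each a one-sided pseudo-p of 0.0001, noting that this is the minimum attainable, and state the sample size, expected I, log transformation, neighbour rule, weight standardisation and permutation count. Both metals show clear positive spatial autocorrelation, with neighbouring sites more alike for chromium at your sampling scale. These global figures don't locate hotspots or identify sources.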